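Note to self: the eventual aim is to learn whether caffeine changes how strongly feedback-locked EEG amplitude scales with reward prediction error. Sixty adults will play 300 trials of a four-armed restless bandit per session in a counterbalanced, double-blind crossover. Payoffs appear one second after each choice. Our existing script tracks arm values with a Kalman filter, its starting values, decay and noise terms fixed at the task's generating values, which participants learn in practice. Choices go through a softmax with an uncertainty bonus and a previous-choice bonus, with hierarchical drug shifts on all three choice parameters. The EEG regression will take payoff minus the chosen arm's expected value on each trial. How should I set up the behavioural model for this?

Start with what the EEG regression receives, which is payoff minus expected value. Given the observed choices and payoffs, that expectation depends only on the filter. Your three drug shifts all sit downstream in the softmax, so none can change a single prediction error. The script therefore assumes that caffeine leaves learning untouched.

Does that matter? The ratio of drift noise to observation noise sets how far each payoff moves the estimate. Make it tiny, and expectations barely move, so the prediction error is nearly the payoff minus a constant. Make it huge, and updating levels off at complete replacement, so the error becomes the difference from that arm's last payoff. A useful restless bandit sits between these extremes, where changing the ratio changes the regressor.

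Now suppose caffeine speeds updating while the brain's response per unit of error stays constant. Would the slope on your fixed regressor move? A person's own error equals the filter's error plus the gap between the filter's expectation and theirs. That gap is settled before the payoff appears. Because the filter uses the generating values, its error is the part of the payoff that nothing earlier could predict, so it is essentially uncorrelated with the gap. Faster updating would therefore change the residual scatter a little while leaving the expected linear slope alone. Practice should also keep people's expectations reasonably near the filter's.

The choice rule matters even less. It may describe repetition or exploration imperfectly, but the filter is fed the choices people actually made, so any version of those bonuses returns identical prediction errors. Their form would become important if you wanted to draw conclusions about exploration itself.

Use the existing script as it stands. Run the fixed filter over each session's observed choices and payoffs, and subtract the chosen arm's mean, taken before updating and without either bonus, from the payoff. Keep the errors in the same payoff units for caffeine and placebo. I am confident that this gives you a suitable regressor for the comparison.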